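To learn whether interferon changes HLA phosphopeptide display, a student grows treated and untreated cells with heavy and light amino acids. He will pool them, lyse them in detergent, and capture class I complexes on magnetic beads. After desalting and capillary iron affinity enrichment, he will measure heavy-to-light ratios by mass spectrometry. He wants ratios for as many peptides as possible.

**How does each ratio arise?** Both labeled forms must survive cleanup and ionize. C18 can erase pairs by losing polar peptides and carrying suppressive detergents forward.

**What should replace it?** He should use a hydrophilic interaction (HILIC) tip, binding at 90% acetonitrile/20 mM ammonium formate (pH 3) and eluting at 50% acetonitrile/0.2% acetic acid. Support is preliminary, so he should test both on one pool.

**What else protects enrichment?** Benzonase with 2 mM MgCl₂ digests capillary-clogging DNA. Esterifying twice, just 15 minutes per round, blocks carboxylates with few byproducts.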